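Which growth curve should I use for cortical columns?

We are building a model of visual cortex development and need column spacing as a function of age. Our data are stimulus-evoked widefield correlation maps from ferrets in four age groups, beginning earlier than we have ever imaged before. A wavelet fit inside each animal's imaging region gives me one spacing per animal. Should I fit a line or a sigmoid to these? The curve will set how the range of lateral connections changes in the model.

Best answer: Before choosing, establish which ages have a measurable spacing. Your youngest animals may respond almost uniformly. The wavelet fit will still return a number, often a long wavelength that seems to reflect the region's boundary. Columns emerging with age could then look like columns shrinking, and your model would inherit that error.

For every animal, replace the map inside its region with a constant and rerun the same fit. Use a smooth, nonperiodic decay with matched noise if your code centers the maps. At each age, test the paired differences between real and control wavelengths, and report both means and the confidence interval of the difference.

Keep an age in the curve only if it separates from its control and its maps contain repeating patches. For a failing age, place its masks over clearly modular maps to see whether those regions could have revealed comparable columns.

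Mark failing ages as undetermined, and don't use them to set connection ranges. Nor should the model assume they lack modules, since spontaneous activity can be modular when evoked activity does not appear so.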